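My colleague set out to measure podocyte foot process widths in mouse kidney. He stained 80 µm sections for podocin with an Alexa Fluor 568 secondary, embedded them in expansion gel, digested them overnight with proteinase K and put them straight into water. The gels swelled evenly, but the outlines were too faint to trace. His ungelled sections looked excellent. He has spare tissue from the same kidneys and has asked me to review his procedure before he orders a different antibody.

The antibody evidently works, and the most promising change is to apply it again after digestion. Gelation and digestion remove fluorescence, and expansion by a factor E dilutes the rest by E³, about 36-fold at E = 3.3. A new antibody applied once would face the same losses.

Although proteinase K cleaves epitopes, he should not assume that nothing remains to bind. Surviving epitopes may be easier to reach, and retained primary fragments may capture fresh secondary. I recommend this sequence, allowing at least four extra days.

1. Stain as before, include a nuclear stain, and keep an unexpanded section from each kidney.
2. Anchor overnight in 0.1 mg/ml Acryloyl-X and polymerize for 2–2.5 hours at 37 °C. Digest overnight in 8 U/ml proteinase K at room temperature.
3. Wash out the protease with PBS. Repeat the podocin primary at its original concentration and duration.
4. Wash, then repeat the secondary, starting with 1:250 in PBS with 1% goat serum for two days at 4 °C.
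5. Wash, then expand through six 15-minute water changes.
6. Calculate each specimen's E as mean expanded nuclear diameter over mean unexpanded diameter, using ten nuclei of one cell type per section. Divide widths by E.
7. Check staining across depth. Check distortion by registering the same nucleus before and after expansion with a similarity transform, followed by a B-spline transform to map residual deformation.

Support for restaining is qualitative and comes from honeybee brain. It may not hold for podocin, or for harsher digestion if kidney requires it. He should therefore run once-stained, fully restained and secondary-only restained gels from one kidney, with a control never exposed to primary. He can compare background-subtracted mean intensities, multiplied by E³, at matched settings and depths. A gain over secondary alone suggests that fresh primary contributes. If only background increases, he should omit the round.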